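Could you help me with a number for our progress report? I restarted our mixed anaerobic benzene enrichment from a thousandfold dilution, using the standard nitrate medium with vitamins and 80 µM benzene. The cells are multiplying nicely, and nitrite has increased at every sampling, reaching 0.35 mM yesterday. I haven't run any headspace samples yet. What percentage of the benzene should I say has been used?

Write "nitrate reduction observed, probably little or no benzene consumed." In such dilute transfers, nondegraders can make that much nitrite first, apparently from vitamins or other additives, so a stoichiometric percentage would mislead. Benzene use tends to arrive when the nitrite rise slackens.

Run headspace gas chromatography on your replicates now, and keep pairing it with nitrate and nitrite readings. Watch for nitrite gains falling behind nitrate losses, and verify that benzene drops then. Add uninoculated bottles to reveal leaks, plus benzene-free and vitamin-free bottles, since the early donor's identity is unproven.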